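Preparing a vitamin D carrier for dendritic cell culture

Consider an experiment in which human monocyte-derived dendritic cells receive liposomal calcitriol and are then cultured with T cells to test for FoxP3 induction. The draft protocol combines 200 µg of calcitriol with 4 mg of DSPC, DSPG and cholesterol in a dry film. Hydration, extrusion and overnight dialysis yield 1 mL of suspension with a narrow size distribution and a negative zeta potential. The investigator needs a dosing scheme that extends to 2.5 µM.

The main phospholipid largely decides whether this dose is attainable. Cholesterol-containing DSPC liposomes retain roughly 2% of the calcitriol in the film, whereas their unsaturated DOPC counterparts retain roughly 60%. Assuming complete incorporation into DSPC therefore exaggerates the dose about fiftyfold. Routine characterization gives no warning, since size, polydispersity and zeta potential are similar for both. Exclusion of the drug by closely packed saturated chains is a likely but unproven cause.

1. Select DOPC unless a rigid bilayer is essential. Exchanging anionic DSPG for cationic DPTAP does not improve retention.

2. Predict the stock concentration in µM as 2.4 × input (µg) × fraction retained / final volume (mL). The present recipe gives about 10 µM with DSPC and 290 µM with DOPC.

3. Test the feasibility of the highest dose. At 2.5 µM, the DSPC stock would form a quarter of the culture volume and contribute about 1 mg/mL of lipid. The DOPC stock would form less than 1%. Settling for a lower dose may produce tolerogenic dendritic cells without clear FoxP3 induction in the T cells.

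4. Quantify calcitriol and lipid by reversed-phase chromatography in aliquots reserved before extrusion and after dialysis. Loading efficiency (%) is 100 × final calcitriol concentration / initial calcitriol concentration, multiplied by final volume / initial volume if the volume changed. Drug recovery far below lipid recovery indicates poor loading, while equal losses indicate lost vesicles.

5. Calculate doses separately for every batch from its measured content, since variation among poorly loaded batches can rival the mean. Include free calcitriol and lipid-matched empty liposomes.

The retention values have a narrow evidence base and apply to about 50 µg of drug per mg of lipid. Step 4 should be used to establish them afresh for other ratios, cholesterol contents or purification methods. Stored stocks also need a new drug assay, even when their size and charge are unchanged.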